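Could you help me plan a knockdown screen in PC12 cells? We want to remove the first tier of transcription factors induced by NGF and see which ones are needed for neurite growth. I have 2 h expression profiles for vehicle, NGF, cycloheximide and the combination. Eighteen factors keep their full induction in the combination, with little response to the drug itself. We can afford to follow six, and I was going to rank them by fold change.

Establish which factors belong to the first tier before ordering reagents. Some of the eighteen may depend on an earlier gene product, lagging under cycloheximide and then drawing level by 2 h. Lost feedback repression and stress signalling probably drive such recovery, and your drug control cannot rule it out.

1. Follow all eighteen by qPCR after 0.5, 1, 2 and 4 h of NGF.
2. Repeat the four treatments when each first rises, and again later. The onset sample is the one to prioritize.
3. At times with significant induction, calculate linear-scale inhibition as 1 − (combination − vehicle)/(NGF − vehicle). Also try subtracting drug-only in the numerator, and flag unstable calls.
4. Choose your six from factors that remain under 20% inhibition from onset, counting superinduced ones. Fold change can break ties.
5. Reserve the others for a downstream screen. Early inhibition of 20–80% suggests second phase, while more than 80% with no drug-only response makes that clear.

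The thresholds are working rules from a single heart-cell system. Graph each candidate's four curves to see whether suppression followed by recovery occurs in PC12 cells.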